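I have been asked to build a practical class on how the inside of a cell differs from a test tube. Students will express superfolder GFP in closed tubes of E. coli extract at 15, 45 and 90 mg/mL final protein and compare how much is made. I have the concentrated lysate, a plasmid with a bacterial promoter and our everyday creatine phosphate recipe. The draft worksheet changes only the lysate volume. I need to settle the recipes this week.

If I follow the draft, the densest tube may lose most of its yield, and the class will blame crowding. Yet much of that loss is avoidable, because denser extract needs more nucleoside triphosphates (NTPs). Adjusting magnesium alone is unlikely to fix it.

So I will give each extract level its own NTP titration. My unit will be 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP, pipetted apart from the premix. I will try one, two and three units, adding 1.5 for the middle tube and going toward six only if yield keeps improving. I cannot simply enrich every tube, since that would suppress the dilute one.

For the densest tube, I will start at two units and roughly 14 mM added magnesium, then refine magnesium, including lysate carryover. Lysate glows by itself, so I will measure GFP bands from unboiled samples beside purified standards on SDS-PAGE.

The evidence for these amounts is narrow, so I will repeat the pilot on another day. Students should then see both the standard and the adjusted recipes.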